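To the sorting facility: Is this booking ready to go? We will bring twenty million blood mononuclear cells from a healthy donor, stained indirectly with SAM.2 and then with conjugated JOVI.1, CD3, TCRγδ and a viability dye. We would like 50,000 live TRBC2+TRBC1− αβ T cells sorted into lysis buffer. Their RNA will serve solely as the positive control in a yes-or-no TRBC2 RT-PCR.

Reply: Any gate drawn on a weak signal leaves dim positives behind, which matters when the gated cells are taken as a full count. SAM.2 can understate TRBC2 usage in this way compared with other clones, even after normalising to single positives. Labs' results are mixed, so for a frequency you would check your reagent and use a validated TRBC1/TRBC2 dual stain, keeping TRBC1-negative counting as a fallback for healthy cells with two clean peaks.

You, however, only need RNA that contains TRBC2 transcripts. Your tube should hold millions of suitable cells, so missing even half would leave far more than 50,000, and those left behind cannot change what the collected ones express. Keep SAM.2 and bring the sample as planned, and we will use our usual gates.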